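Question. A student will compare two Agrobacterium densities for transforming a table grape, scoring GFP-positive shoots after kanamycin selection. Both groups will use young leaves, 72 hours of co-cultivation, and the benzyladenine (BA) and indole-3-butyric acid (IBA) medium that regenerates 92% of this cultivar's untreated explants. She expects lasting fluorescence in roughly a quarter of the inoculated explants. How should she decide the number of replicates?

Model answer. Sample size depends on a baseline rate, and hers would be imported from a population other than the one being scored. Conditions that favour untreated cells may not favour those that have been treated and selected. If the true rate is near zero, no practical amount of replication rescues the comparison.

Combining 92% with one quarter suggests shoots on over a fifth of explants. Yet transformed grapevine tissue can stay fluorescent without ever making shoots on a medium that suits ordinary leaves. Both groups could score zero, and she might conclude that density is irrelevant or that heavier infection is needed.

She should first obtain a real baseline by screening media on inoculated explants under selection. Auxin identity must vary, since in one cultivar indole-3-acetic acid (IAA) gives transgenic shoots where increasing IBA does not. This is unexplained, and the best combination, near 2.5 mg/L BA with 0.4 mg/L IAA, is provisional. She should test both auxins from 0.1 to 0.5 mg/L in increments of 0.1, with BA at 1.5–3.0 mg/L, keeping each pairing from preculture through shoot formation. About 150 explants per pairing gives a 95% chance of seeing at least one shoot at a 2% rate. The winning medium's rate of independent transgenic shoots then goes into her power calculation.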